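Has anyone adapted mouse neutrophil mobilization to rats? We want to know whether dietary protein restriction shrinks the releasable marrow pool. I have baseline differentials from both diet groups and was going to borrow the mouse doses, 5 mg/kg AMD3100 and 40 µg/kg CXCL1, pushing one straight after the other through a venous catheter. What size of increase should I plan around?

Fix the injection timing before estimating the increase. In mice, including normal controls, those two doses can cause rapid death when delivered simultaneously, despite each being tolerated by itself. Consecutive pushes through a catheter amount to nearly the same exposure. Mice have remained well when AMD3100 preceded intravenous CXCL1 by 20 minutes, so build your protocol around that order and pause.

This caution rests on little evidence, results are inconsistent across laboratories, and neither the risk nor the protection can be assumed for rats. Choose doses and humane endpoints with your veterinarian, then test a few animals from each diet. Keep them in view after the second drug, and halt to reconsider dose, route and spacing if any becomes distressed.

Draw a little blood beforehand and hourly for three hours after CXCL1, dividing each absolute neutrophil count by that rat's starting value. The mouse guide is a 10- to 14-fold increase, which is about additive and at most around twice the single-drug response. Let your pilot supply the rat figure.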